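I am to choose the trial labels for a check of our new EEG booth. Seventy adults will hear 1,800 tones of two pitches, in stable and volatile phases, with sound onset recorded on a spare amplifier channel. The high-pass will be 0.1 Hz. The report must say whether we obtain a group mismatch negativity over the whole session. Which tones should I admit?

Trigger delays are the obvious fear in a new booth, but the recorded onsets let me align every epoch to the sound.

Any history requirement will shrink my sample, and smaller samples give noisier averages. That changes a conclusion when the effect is close to the noise. Five identical predecessors would leave roughly 50–60 trials per tone type and phase, which is marginal for asking whether mismatch differs between phases. For that question I would require only two.

But this report concerns the overall response, pooled across phases. It is larger than its modulation and has about half the measurement error. I will lose trials, and might well blur a phase difference, yet there will be ample data for the yes or no I owe. I'll use the usual five identical predecessors for both standards and deviants, pool the phases, and test the difference wave.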